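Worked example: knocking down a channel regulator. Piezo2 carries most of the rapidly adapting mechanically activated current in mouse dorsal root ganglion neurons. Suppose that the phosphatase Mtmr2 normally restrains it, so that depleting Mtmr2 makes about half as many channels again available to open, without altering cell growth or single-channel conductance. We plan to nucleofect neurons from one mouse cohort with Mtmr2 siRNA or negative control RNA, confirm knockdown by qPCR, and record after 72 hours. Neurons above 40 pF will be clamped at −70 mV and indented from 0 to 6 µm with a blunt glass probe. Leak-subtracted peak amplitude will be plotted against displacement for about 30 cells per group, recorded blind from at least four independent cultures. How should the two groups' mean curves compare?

Let's write peak current as the number of available channels times their open probability times the current through each. We hold the voltage at −70 mV and conductance is unchanged, so the last term is fixed. Indentation sets open probability, and knockdown multiplies the available Piezo2 channels by about 1.5.

Could cell size mislead us, given that we plot raw amplitudes? Larger neurons may carry more current, but even if current scaled directly with membrane area, one group would need about 50% more area on average to mimic or cancel this effect. We use the same cohort and capacitance cutoff, and growth is unaffected, so that imbalance is very unlikely with 30 cells per group. The probe also stimulates only part of the membrane, so dividing by whole-cell capacitance wouldn't necessarily help. Size mainly adds scatter.

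We might also dilute the effect by recording poorly transfected cells or currents carried by other channels. Erasing it would require those to dominate our sample, whereas large neurons are rich in rapidly adapting Piezo2 current and qPCR will reveal a broadly failed knockdown. Some modest dilution is plausible.

We therefore expect both curves to sit near zero at small displacements and then rise, with the Mtmr2 knockdown curve climbing more steeply. Its inward current should be roughly 1.5 times control, or a little less, at each displacement above threshold, with the largest absolute gap near 6 µm. Normalised to their own maxima, the curves should roughly overlap.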